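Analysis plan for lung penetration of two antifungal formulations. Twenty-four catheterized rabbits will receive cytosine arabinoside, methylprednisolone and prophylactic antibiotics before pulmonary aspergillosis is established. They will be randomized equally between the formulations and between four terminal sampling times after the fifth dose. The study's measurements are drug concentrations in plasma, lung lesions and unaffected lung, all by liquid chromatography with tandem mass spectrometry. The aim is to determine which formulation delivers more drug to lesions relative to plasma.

In rabbits prepared this way, serum galactomannan is sometimes above an index of 3 before inoculation and stays flat thereafter. The observation is informal and its cause undetermined, but it leaves the affected animals without an interpretable galactomannan response. Studies relying on that response need testing on arrival and after preparation, with results read before inoculation. This study measures only drug concentrations, which are retained even when a rabbit has such a baseline. The ordinary pharmacokinetic analysis therefore applies.

1. Enroll rabbits on the usual health criteria and randomize them to formulation and sampling time. No galactomannan result is needed for entry, and no reserves are needed to replace positives.
2. Accept analytical runs according to the validated calibration and quality control limits for each matrix. Flag concentrations below the quantification limit and handle them by the same prespecified rule in both groups.
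3. Include every rabbit with documented dosing and sampling times. Exclude samples only for recorded problems, such as a missed dose or a failed analytical run, and report exclusions by formulation.
4. Calculate the mean concentration at each time for plasma, lesions and unaffected lung. Because each rabbit supplies tissue only once, build a composite profile for each formulation.
5. Calculate the area under each profile over the same sampling window by the trapezoidal rule. Define penetration as the lesion area divided by the plasma area, and calculate the corresponding ratio for unaffected lung.
6. Compare formulations using the ratio of their penetration values. Obtain a 95% confidence interval by a method for sparse, terminal sampling that accounts for plasma and tissue coming from the same animal. Show individual concentrations, since there are only three rabbits per formulation at each time.

The study will proceed on its normal schedule without galactomannan screening, and the formulations will be compared on their lesion-to-plasma exposure ratios.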